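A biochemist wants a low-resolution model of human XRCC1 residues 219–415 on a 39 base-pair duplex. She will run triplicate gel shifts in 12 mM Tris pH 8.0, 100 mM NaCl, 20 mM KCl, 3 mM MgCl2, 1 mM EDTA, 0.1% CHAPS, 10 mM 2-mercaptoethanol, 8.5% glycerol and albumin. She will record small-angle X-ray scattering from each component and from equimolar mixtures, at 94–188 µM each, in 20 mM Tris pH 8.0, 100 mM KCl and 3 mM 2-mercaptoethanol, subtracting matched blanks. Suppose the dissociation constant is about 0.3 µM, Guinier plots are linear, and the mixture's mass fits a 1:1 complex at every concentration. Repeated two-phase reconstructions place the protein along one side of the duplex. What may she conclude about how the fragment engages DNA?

The affinity and the shape come from different buffers, so the first question is whether binding carries over. The pH is identical and the ionic strength similar. Removing roughly 2 mM free magnesium and a little salt should, if anything, strengthen electrostatic binding, while CHAPS, glycerol and albumin mainly limit sticking and aggregation. With a dissociation constant of 0.3 µM, about 95% of each component is bound at the scattering concentrations. Even tenfold weaker binding would leave roughly 85% bound. The linear Guinier plots and constant 1:1 mass also support a well-behaved complex in the scattering buffer itself, whose background the matched blanks remove.

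A second difference is that the free protein may not keep its shape on binding, since the fragment includes flexible linker as well as a BRCT domain. Fitting the free and bound curves together could therefore distort its outline. However, its position relative to the DNA comes from the complex's curve, and the stiff duplex, roughly 13 nm long with about twice the protein's contrast, provides a strong reference. Flexibility is more likely to blur the protein's edges than to change that gross arrangement.

She may conclude that the fragment binds DNA directly, with submicromolar affinity, and forms a 1:1 complex whose scattering supports protein lying mainly along one side of the duplex rather than encircling it. This is an averaged, low-resolution model, which does not identify contact residues, grooves or a particular binding sequence. The buffer difference gives no good reason to doubt it.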